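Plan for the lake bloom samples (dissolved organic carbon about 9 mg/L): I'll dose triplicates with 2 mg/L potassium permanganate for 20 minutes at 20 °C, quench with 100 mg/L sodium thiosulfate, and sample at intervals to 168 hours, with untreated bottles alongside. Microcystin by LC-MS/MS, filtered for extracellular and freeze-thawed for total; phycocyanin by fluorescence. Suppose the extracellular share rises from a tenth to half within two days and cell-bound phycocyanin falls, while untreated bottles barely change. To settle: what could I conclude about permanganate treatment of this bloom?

As written, your treated bottles receive both permanganate and thiosulfate, so the quencher is worth considering. At 100 mg/L it is roughly 0.4 to 0.6 mM, a large excess over 13 µM permanganate, and much of it will remain. However, it is a mild reductant that adds little osmotic stress, and it is not expected to lyse cyanobacteria, destroy microcystin or bleach phycocyanin at this level. It also elutes well before the toxin in reversed-phase chromatography. To explain your result it would have to release nearly half the cell-bound toxin, which is implausible. Adding it to the untreated bottles would cheaply close the question.

A rising share could also reflect a shrinking total. For that alone to take you from a tenth to half, the total would have to fall by 80%, which your freeze-thawed samples would show plainly. Some dissolved toxin may be oxidised during contact, but organic matter at 9 mg/L competes for this small dose, and oxidation stops at the quench. Report absolute concentrations too, since biodegradation may lower them later in the week.

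Phycocyanin fluorescence could fall through pigment oxidation or optical interference from manganese dioxide, without any leakage. Those effects would appear mainly at the start, though, and neither would put microcystin into the filtrate. The two measurements together support cell damage, while the stable untreated bottles argue against ordinary decline in storage.

You could conclude that 2 mg/L permanganate for 20 minutes damages cells in this bloom enough to release a substantial part of their microcystin over the next two days, roughly 45% of the cell-bound pool if the total holds steady. If the rise develops after quenching, sampling only at the end of contact would understate the release. In practice, the cells should be removed promptly after dosing, or a later step should handle the dissolved toxin.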